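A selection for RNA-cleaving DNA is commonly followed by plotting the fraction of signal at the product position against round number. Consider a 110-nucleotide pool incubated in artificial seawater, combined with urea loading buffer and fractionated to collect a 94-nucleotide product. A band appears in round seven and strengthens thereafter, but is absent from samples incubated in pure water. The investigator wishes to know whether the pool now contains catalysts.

Confirm that the strand has broken: elute the band, heat it without salt and immediately rerun it against size standards. Cleaved DNA remains short, while intact DNA reappears at 110 nucleotides. The water control cannot settle this, because seawater cations also let guanine-rich strands adopt compact, fast-running folds that survive urea. Excision rewards those strands too. In every round, therefore, chelate with excess EDTA, desalt by ethanol precipitation and washing, and redissolve in urea with EDTA. Heat to 90 °C for five minutes and load without pause, since refolding takes only minutes.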